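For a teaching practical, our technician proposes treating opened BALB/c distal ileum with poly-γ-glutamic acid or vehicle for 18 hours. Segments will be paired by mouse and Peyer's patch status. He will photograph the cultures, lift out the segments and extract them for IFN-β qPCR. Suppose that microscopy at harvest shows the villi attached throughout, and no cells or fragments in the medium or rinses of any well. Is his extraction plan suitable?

Yes, it is. Lifting out a segment gives a misleading answer when villi have come away during culture. After 18 hours with this polymer, shed villi show increased IFN-β mRNA, whereas the wall and patches left behind show no clear change. In such cultures the medium holds a sample that needs its own extraction.

The deciding fact here is what the microscope shows. The villi are on the tissue, and both medium and rinses are empty in treated and vehicle wells alike. Lifting the segment therefore collects all the tissue there is, and spinning the liquid would add nothing. His pairing also keeps differences in patch content out of the treatment comparison.

He should homogenize each segment promptly, check its RNA, and subtract the reference gene's Cq from the IFN-β Cq to obtain ΔCq. Each pair then gives a fold change of 2^−(treated ΔCq − vehicle ΔCq). Even a value near one could not be blamed on discarded villi in these wells. He should go ahead with the harvest as proposed.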